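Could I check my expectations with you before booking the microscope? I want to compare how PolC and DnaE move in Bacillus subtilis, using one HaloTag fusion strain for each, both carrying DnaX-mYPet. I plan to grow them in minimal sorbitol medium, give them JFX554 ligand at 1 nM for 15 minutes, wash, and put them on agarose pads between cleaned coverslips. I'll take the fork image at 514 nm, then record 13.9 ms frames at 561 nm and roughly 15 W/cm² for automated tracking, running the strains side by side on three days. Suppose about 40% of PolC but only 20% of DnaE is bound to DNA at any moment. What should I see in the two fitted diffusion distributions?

With sparse Halo labelling, I'd first wonder about stuck dye, because a stationary spot looks like a bound polymerase. To erase a twofold difference, though, false tracks would have to rival the real ones in number. That's unlikely with 1 nM ligand, a wash and cleaned coverslips. mYPet is barely excited at 561 nm, and autofluorescence in minimal medium is mostly dim and diffuse beside JFX554. Both strains also share these backgrounds, so a little would nudge both bound fractions upward without changing their order.

So you should see a slow and a mobile population in each strain. The slow one will sit near the apparent diffusion floor set by localization error, roughly 0.1 µm²/s or below, holding about 40% of PolC and 20% of DnaE. The mobile remainder, about 60% and 80%, should form a broad peak on the order of 1 µm²/s. The proteins are similar enough in size that the main difference will be peak weight. Slow molecules engaged at forks should cluster near DnaX foci. Go ahead and book it.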